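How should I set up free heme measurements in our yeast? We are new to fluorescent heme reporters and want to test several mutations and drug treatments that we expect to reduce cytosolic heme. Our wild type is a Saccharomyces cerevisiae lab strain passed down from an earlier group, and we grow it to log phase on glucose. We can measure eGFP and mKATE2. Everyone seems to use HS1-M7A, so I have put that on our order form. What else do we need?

Order HS1 as well, and determine your strain's HAP1 genotype before choosing between them. The rule that M7A is partly filled and HS1 is saturated comes from S288C derivatives, which have a transposon in HAP1. With functional Hap1, healthy cells keep much less heme free. M7A is then usually close to empty, and all your treatments could appear to do nothing.

1. Check the HAP1 locus by PCR or sequencing, since the strain's history is uncertain.
2. Make a provisional choice. If Hap1 is functional, as in W303, use HS1 for decreases, because it starts at around 70% occupancy. Save M7A for substantial increases. If Hap1 is defective, M7A starts at about 25-60% and suits moderate changes in either direction.
3. Establish limits for each sensor in every strain. Calling eGFP/mKATE2 R, obtain R_empty by depleting heme and R_full by permeabilizing cells and saturating them with hemin. Then occupancy = (R − R_empty)/(R_full − R_empty).
4. Try both sensors in untreated cells, and commit to the one whose range in the expected direction stands furthest above replicate scatter. Do not skip this. The W303 baselines are thinly supported, the recommendation of HS1 is an inference from them, and M7A sometimes reaches about 40% even with functional Hap1. Repeat the check for other media or growth phases.
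5. With functional Hap1, accept an almost empty M7A as normal, provided HS1 is substantially loaded. Assay total heme independently, because Hap1-defective cells have more free heme despite having about a quarter less in total.
6. Follow up unexpectedly high occupancy with a catalase assay, and ask whether a drug generates peroxide, which mobilizes heme.
7. Compare rates only between strains with the same HAP1 genotype, as new heme reaches the cytosol and nucleus more slowly without Hap1.

Publish occupancies, which avoid the assumptions about affinity and oxidation state that concentrations require.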